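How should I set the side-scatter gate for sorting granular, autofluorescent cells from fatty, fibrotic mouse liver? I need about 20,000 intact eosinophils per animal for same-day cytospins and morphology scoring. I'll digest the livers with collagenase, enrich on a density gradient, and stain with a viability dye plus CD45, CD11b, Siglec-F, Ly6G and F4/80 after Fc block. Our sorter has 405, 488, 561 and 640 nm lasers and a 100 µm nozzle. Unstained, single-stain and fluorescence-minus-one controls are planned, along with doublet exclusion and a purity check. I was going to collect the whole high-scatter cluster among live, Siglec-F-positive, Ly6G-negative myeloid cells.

Mouse eosinophils sit very high on side scatter, but so can lipid-laden macrophages, and in a fatty liver I would not expect scatter alone to separate them. What matters is how much the other gates have already removed. Hepatocyte fragments and retinoid-rich stellate cells are bright and granular, but CD45, CD11b and the viability dye should deal with them. Neutrophils go out on Ly6G, and doublet exclusion handles most cells stuck to something else.

Macrophages are the more plausible contaminant, since they are myeloid, lack Ly6G and may be autofluorescent enough to look weakly positive for Siglec-F. However, the fluorescence-minus-one control shows how far that background extends, and Fc block limits nonspecific binding. F4/80 gives another view of the same cells, with eosinophils typically intermediate and Kupffer cells bright. Any macrophages that survive all this will be easy to recognize on a cytospin, so they would cost a little yield without being scored as eosinophils.

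I am more wary of drawing the gate too tightly. Eosinophils that have lost granules can scatter less, and keeping only the brightest core would select on the very morphology being scored. Taking the whole cluster, with its lower shoulder, limits that bias. There is no transferable numerical threshold, because the position depends on the instrument and detector gain.

As for getting the cells out intact, a 100 µm nozzle at its usual low pressure suits granulocytes, and same-day slides leave little time for deterioration. Twenty thousand cells seems plausible from a whole inflamed liver, although recovery will vary with the model and digestion. The planned purity check and the slides themselves will reveal poor separation or damage, so a separate validation experiment would add little.

I would collect the whole high-scatter cluster as proposed. Set the side-scatter gain so that it is fully on scale, place the Siglec-F boundary from the fluorescence-minus-one control, and draw a generous gate with its lower edge in the valley beneath the cluster. Then use those settings for every animal.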